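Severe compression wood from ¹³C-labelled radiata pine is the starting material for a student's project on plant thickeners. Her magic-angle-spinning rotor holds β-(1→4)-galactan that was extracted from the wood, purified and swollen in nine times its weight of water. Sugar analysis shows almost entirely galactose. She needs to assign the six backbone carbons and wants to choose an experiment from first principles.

Linewidth depends on how well motion averages local environments. Within intact compression wood, galactan is relatively immobile and disordered, so its broad lines require short-mixing spin diffusion and opposite-wood subtraction. This galactan has been freed from the wall and swollen in water, so motion narrows its lines, and no cellulose overlaps them. Ordinary direct-polarisation INADEQUATE with roughly 2 s recycling is therefore appropriate. Two bonded carbons share a double-quantum shift equal to the sum of their individual shifts. Follow those pairs from C1, near 105 ppm, to C6.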